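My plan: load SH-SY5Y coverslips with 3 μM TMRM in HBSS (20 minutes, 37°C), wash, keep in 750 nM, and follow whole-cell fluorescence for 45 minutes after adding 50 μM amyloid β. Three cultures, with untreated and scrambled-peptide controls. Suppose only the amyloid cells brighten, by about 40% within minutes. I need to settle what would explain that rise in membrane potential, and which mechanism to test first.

The brightening would most likely mean that the mitochondria have depolarized, so there is probably no rise in potential to explain.

Could the dye be quenching itself at these doses? Polarized mitochondria concentrate TMRM by hundreds to thousands of times, and quenching typically begins at bath concentrations of roughly 50–100 nM. Loading at 3 μM and holding at 750 nM is far above that. When potential falls, dye escapes into the cytosol and unquenches, so the whole cell brightens within minutes, then may fade as dye leaves. Hyperpolarization would initially dim it. The untreated and scrambled controls show that the effect is specific to amyloid, but cannot establish its direction.

First, add about 1 μM FCCP to cells loaded the same way. A prompt brightening confirms quench mode, and oligomycin should cause slight dimming. Then repeat with roughly 10–20 nM TMRM throughout, where depolarization lowers mitochondrial fluorescence. If amyloid dims that signal, test calcium entry and permeability transition as causes, using calcium-free buffer and cyclosporin A.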